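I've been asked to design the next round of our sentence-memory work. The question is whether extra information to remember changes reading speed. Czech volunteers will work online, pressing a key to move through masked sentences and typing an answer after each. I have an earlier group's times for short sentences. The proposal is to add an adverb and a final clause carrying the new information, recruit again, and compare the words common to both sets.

I can't use the earlier group as my baseline. In this online Czech task with typed answers, people given lengthened sentences spend around a quarter less time on the unchanged words. I would be attributing that gap to our new information.

I need a pilot of length alone, with readers randomized during the same period to short or neutrally extended sentences. Trial counts, fillers and question types stay fixed. I'll model log times on shared words by length, trial and their interaction, with participant and item random effects. I'll drop words that end either version or directly follow an insertion, and I won't subtract personal speed, since that would erase the group difference.

Suppose my supervisor asks, "Does anyone actually know why they go faster?"

I'll answer, "The cause hasn't been pinned down. Readers might see a long mask and allow less time per word. But the gap is known only between groups tested at different times, so cohort or setup could contribute. We'll run our conditions together regardless. Unless the pilot's confidence interval excludes a gap that matters, we'll first try equal-length sentences with a fresh baseline."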